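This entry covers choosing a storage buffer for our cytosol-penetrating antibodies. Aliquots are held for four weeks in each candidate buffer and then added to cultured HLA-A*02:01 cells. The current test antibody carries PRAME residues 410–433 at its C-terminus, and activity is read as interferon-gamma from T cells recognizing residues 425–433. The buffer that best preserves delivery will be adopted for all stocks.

Extend the reporter to about PRAME 446–449 before comparing buffers. A fusion ending at 433 can potentially load MHC-I from outside, so an antibody that has lost its delivery activity could still pass.

1. Retain residues 410–424, because an epitope joined directly to the linker may not be presented.
2. Prepare several native tails, including 13 and 16 residues. A tail makes proteasomal cleavage necessary, but one shorter than seven may yield no signal. Screening matters because these lengths come from one epitope on one platform.
3. Test fresh fusions at 0.2–1 µM for 3 hours at 4 °C and separately for 18 hours at 37 °C. Take the strongest with no cold signal, since that signal indicates surface loading.
4. Require background from an escape-deficient carrier and from receptor-negative HLA-matched cells, to establish dependence on escape and targeting.
5. Confirm cytosolic processing. TAP knockout should sharply reduce interferon-gamma, and proteasome, ERAP1 or ER-to-Golgi inhibition should nearly remove it while sparing pulsed-peptide responses.
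6. Rank buffers using the validated fusion, since earlier rankings may reflect background.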